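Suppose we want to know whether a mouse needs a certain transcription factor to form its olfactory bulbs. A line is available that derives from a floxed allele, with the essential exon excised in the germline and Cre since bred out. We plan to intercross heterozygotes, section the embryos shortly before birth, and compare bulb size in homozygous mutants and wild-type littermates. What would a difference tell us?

A conditional mutant contains both deleted and unrecombined cells. Assigning its defect to the deleted cells therefore assumes that the unrecombined allele works. One floxed Lhx5 allele breaks that assumption, causing null-like brain defects without Cre, which is why tissue-specific claims call for checking protein and phenotype in Cre-negative homozygotes.

Here, excision in the germline leaves no unrecombined copy in any cell, and the question concerns the whole animal. The assumption never enters the argument. Compare mutants with wild-type littermates as planned, and read missing or smaller bulbs as a requirement for the gene.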